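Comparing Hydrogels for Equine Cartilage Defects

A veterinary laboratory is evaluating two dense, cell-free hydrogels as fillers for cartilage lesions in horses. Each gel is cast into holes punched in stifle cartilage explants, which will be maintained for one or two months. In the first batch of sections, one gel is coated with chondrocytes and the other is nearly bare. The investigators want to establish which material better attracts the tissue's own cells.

Declaring the coated gel superior could mistake tissue breakdown for attraction. During prolonged culture, cartilage tends to lose its outermost layer, the lamina splendens, and the loosened matrix seems to let chondrocytes escape onto nearby surfaces. A gel that preserves cartilage may therefore collect fewer cells. The essential precaution is to assess cartilage and gel in the same section.

Begin by fixing fresh explants to show the damage caused by preparation. Section all specimens vertically through the articular surface and conceal their identities.

Grade the full length of that surface as 0 when smooth, 1 when the lamina splendens is missing, 2 when moderately eroded, or 3 when entirely lost. Strong proteoglycan or collagen II staining is no substitute, since both can persist in delaminating tissue.

Next, score cells on the gel as 0 for none, 1 for one to four, 2 for five to nineteen, or 3 for a confluent layer. Retain raw counts for cases between categories, and note outgrowth over the cartilage. Tally interior cells separately. Chondrocytes measure about 10–20 µm, so pores of a few micrometers will probably leave both gels empty inside.

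Reduce the data to one summary per explant, and graph erosion and colonization by gel and time. Compare counts at similar grades and times, and also present the unadjusted comparison, because the gel may itself affect erosion. With little overlap in grades, attraction cannot be distinguished from release.

A coated gel beside more eroded cartilage suggests release. A bare gel beside smoother cartilage suggests protection and leaves attraction possible. Extra cells with equal or less erosion better support recruitment, though proliferation may contribute. Look for peeling and emerging cells by scanning electron microscopy, and stain for collagen I before claiming repair, as emigrants can turn fibroblast-like.

The underlying association comes from bovine tissue, reports are mixed, and matching by grade is unvalidated. Test the relationship in several horses before relying on it.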